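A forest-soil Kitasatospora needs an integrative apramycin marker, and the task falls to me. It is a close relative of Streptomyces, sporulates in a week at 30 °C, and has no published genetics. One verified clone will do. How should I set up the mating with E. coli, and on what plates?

I'll have to borrow conditions from relatives, and kinship doesn't guarantee that they carry over. If I borrow just one set, a poor match will look like an organism that refuses DNA.

My reflex would be soy flour mannitol agar. Yet even within Streptomyces it can give no exconjugants where casein starch agar gives plenty, and nobody knows why. For Kitasatospora that's only a suspicion, but I could lose a usable strain by ignoring it.

To see whether the agar decides things here, I'll spread the same mixtures on both, with 10 mM MgCl₂, in the first attempt. I'll use ET12567/pUZ8002 and, separately, methylating S17-1, which can be over ten times as productive with Streptomyces. Plates stay for ten days or more. Any late, glossy, sporeless colonies get restreaked under selection without added magnesium or calcium, and judged by junction PCR.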